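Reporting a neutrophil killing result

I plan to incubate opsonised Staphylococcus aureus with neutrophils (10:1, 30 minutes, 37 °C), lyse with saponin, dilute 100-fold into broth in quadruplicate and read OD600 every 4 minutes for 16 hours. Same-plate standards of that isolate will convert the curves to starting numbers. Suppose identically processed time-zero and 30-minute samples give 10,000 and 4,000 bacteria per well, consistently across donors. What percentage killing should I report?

Your bacteria can end up free, attached to neutrophils or inside them. Because you lyse and dilute the whole mixture, with no supernatant or pellet discarded, all three populations reach the well, so uptake alone won't look like killing. Clumping or incomplete release could hide survivors on a colony plate, but in broth each viable member of a clump contributes to growth. Matched processing also cancels losses common to both time points.

The next question is whether survivors recover slowly, since a longer lag reads as fewer bacteria. With a doubling time of roughly 30 minutes, explaining your whole drop would take about 40 minutes of extra lag. Some delay is possible, but nothing here suggests that much, and the 100-fold dilution largely removes continued exposure to saponin and neutrophil products. Bacteria could also multiply during the incubation and mask some deaths, although 30 minutes leaves limited scope for that, and calling the result net killing covers it.

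You should report 60% killing at 30 minutes, calculated as 100 × (1 − 4,000/10,000), or 40% survival. Describe it as net killing relative to time zero, estimated from calibrated outgrowth curves.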